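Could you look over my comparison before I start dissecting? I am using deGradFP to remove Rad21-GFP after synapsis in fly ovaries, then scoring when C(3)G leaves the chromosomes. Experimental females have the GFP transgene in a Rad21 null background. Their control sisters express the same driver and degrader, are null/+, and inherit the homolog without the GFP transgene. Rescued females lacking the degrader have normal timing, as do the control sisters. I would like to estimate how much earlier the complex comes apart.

Your sisters are a suitable baseline, so go ahead. A sibling with a wild-type allele becomes misleading when it also makes a destructible version of the protein. It builds that version into the structure, loses it on induction, and can show about half the full defect. Your control females make no Rad21-GFP. The degrader has no target in them, and all the Rad21 they assemble stays intact. The normal timing in your rescued females without degrader also shows that the two backgrounds start from the same place.

Dissect and stain the groups together, including those rescued females, and verify that the complex forms properly in early oocytes. Assign stages from chamber size in equatorial sections. For roughly 30 ovarioles of each genotype, record the first stage with nucleoplasmic C(3)G and only residual chromatin dots. Report the shift with a Mann-Whitney test.

If a later cross puts tagged Rad21, untagged Rad21 and degrader in one female, check her against sisters without degrader, because experience with such heterozygotes differs among laboratories. The present cross needs no change.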